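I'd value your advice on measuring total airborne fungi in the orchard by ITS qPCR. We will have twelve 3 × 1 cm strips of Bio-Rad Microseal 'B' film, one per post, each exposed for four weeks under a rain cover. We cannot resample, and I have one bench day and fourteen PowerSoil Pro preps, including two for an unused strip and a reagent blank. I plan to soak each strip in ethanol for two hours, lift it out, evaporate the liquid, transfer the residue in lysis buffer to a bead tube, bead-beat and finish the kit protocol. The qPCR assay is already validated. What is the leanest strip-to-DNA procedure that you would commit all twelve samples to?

It helps to follow where the spores are at each step. Microseal 'B' catches them with a pressure-sensitive adhesive designed to hold through PCR cycling, and that adhesive will keep holding after sampling ends. Over four weeks, many particles may become firmly embedded. Ethanol may swell or soften the glue without dissolving it, so lifting out the strip risks throwing away much of your sample. The loss could vary with spore type and dust load, and neither a validated qPCR nor clean blanks would reveal it.

The ethanol could also carry some adhesive into the residue, leaving a tacky layer that is hard to transfer in aqueous buffer. A stronger solvent might release more spores, but you would be guessing at its effect on this film with no spare preps.

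Putting the film itself in the bead tube avoids both the release step and the transfer. Three square centimetres will fit when cut up, and even spores that remain stuck are exposed to beads and lysis buffer. The pieces could stick together or cushion the beating, so they should be small and enter the liquid separately. Some beads will cling to the glue, but most should remain free.

The film might also contribute inhibitors or background DNA. However, the plastic stays behind when you take the supernatant, the kit is designed to remove inhibitors, and your unused strip measures background. Neither concern justifies another cleanup.

Skip the ethanol and bead-beat the film directly. Using scissors and forceps freed of DNA between samples, cut each strip into about six pieces, dropping them separately into one bead tube containing CD1. Beat, spin, transfer the supernatant and finish the kit protocol, treating all twelve samples and both controls identically. Recovery may be incomplete, but I am fairly confident this is your safest one-day procedure.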